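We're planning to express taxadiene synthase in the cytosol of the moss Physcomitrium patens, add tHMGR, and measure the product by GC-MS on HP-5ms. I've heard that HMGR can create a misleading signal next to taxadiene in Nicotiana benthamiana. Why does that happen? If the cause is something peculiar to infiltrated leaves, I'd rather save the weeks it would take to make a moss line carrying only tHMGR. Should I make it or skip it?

The explanation is incomplete. In those leaves, HMGR raises a host compound, even without the synthase, that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Its structure is unknown, and nothing establishes whether moss makes it, so make the line.

Compare full scans of tHMGR-only, synthase-only and combined moss, watching for extra ions at 218, 203, 175 and 147. If the control lacks the lookalike and the combined peak matches taxadiene throughout, integrate normally. Otherwise, try changing the oven program or column first, and quantify only after separating the peaks.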